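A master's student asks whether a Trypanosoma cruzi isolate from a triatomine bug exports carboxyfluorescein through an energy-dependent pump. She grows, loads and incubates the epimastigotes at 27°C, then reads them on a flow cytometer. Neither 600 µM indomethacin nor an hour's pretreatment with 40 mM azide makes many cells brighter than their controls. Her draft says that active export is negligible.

**Why is her conclusion premature?**

A good temperature for growth can be a poor one for detecting transport. At 27°C, uninhibited cells probably lose dye too slowly to differ much from blocked cells. At 37°C, the same treatments may shift several times as many cells, though she must check this in her own isolate.

**What should she do next?**

She should keep her doses and run 37°C and 27°C side by side. In each arm, she loads one million cells with 5 µM carboxyfluorescein diacetate for 30 minutes, saves an aliquot on ice, washes, allows 30 minutes of efflux and chills. Indomethacin stays present in RPMI throughout, while azide-treated cells and their controls stay in glucose-free PBS.

**What would justify revising the draft?**

She needs a clear excess of treated cells above the matched control's 95th percentile, after subtracting the control's positives. If the cells remain viable at 37°C and the aliquots show similar loading, that supports energy-dependent, ABCC-like export. The cooler arm describes activity at insect temperature.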